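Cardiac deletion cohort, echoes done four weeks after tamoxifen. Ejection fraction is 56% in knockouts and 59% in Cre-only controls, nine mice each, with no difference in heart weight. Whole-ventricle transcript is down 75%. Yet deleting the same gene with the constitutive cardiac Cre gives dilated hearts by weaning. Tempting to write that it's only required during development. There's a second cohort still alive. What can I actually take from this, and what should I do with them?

You can say that adult deletion causes no detectable change in ejection fraction or heart weight at four weeks, at rest. A purely developmental requirement is possible, but the protein may still be present, dysfunction may take months, or the adult heart may only need the gene under stress.

Check protein first, ideally in isolated cardiomyocytes or by staining sections. A 75% transcript drop could reflect nearly complete myocyte deletion with expression remaining in other cells, or a mosaic heart. Any tissue saved from the first cohort is the place to start.

Keep the second cohort and echo every four to eight weeks until at least six months after tamoxifen, following chamber dimensions and wall thickness as well as ejection fraction. Finish with fibrosis staining, Nppa and Nppb, and protein levels. If the protein is gone and function stays normal, challenge them with aortic constriction before harvesting, provided you have enough for shams. Otherwise, save that for a separate cohort rather than splitting this one too thinly.

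If they tolerate both time and stress, a mainly developmental role becomes a fair claim.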